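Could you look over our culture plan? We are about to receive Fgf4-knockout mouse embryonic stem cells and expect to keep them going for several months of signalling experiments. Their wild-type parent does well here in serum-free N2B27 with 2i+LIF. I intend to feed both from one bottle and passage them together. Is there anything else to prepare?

Prepare a second bottle containing 10% fetal bovine serum, and grow the knockout in it, on fibronectin, from arrival. Retain 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Sharing medium seems safe because 2i already blocks MEK downstream of FGF4, yet these mutants can slow severely over long periods without serum. A good first week does not exclude that.

Withdraw the serum at least one day before each experiment so that it does not mask the cells' own signals. The parent can stay serum-free, although close comparisons benefit from matched serum histories.

Count at every passage, as serum may not close the gap entirely. With F as harvested over seeded cells, split no more thinly than 1:F, and seed at least N/F^k to have N cells after k passages. Freeze stocks early.

The observation comes from one laboratory and its cause is unknown, so plot cumulative doublings for both lines. Should the knockout slow, test sister cultures with and without serum before discarding it.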